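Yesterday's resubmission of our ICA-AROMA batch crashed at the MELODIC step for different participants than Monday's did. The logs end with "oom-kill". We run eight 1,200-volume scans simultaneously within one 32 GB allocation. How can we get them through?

Run fewer scans at once, because you are running out of memory. Eight jobs get about 4 GB each, and which ones die depends on when their peaks coincide.

1. Run one scan alone with the full 32 GB and read its peak memory from MaxRSS in sacct or /usr/bin/time -v.
2. Allow that peak plus 30% per scan. Expect only one or two to fit at once, or submit a job array with that much memory per task for better throughput.
3. Delete the failed participants' partial AROMA outputs and resubmit only those.

If a single scan still fails, request 64 GB and check that it wasn't resampled to 1 mm, which takes eight times the memory of 2 mm.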